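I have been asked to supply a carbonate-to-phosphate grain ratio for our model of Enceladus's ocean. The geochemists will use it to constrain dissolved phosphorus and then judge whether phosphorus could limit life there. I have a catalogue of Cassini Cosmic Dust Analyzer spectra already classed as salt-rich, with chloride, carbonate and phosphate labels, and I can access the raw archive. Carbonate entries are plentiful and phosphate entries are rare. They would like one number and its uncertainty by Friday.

I should build this ratio from impact-triggered spectra alone, once I have confirmed that the phosphate labels concentrate there. When arriving Na⁺ starts a recording, the Na⁺ line itself is lost. A carbonate grain still looks salt-rich because of its clusters, but a phosphate grain lacks them and apparently slips out of the catalogue. Only about a third of salt-rich spectra are impact-triggered, so the raw ratio could be roughly three times too high, making the modelled ocean too poor in phosphorus. No signal-quality cut can put the missing line back.

My order of work will be as follows.

1. I will read the trigger mode from the metadata, or infer it from the low-mass lines, and make a table of mode against subtype.

2. I will compute f, the proportion of the catalogue triggered on impact. If all k phosphate entries belong to it, f^k gives the probability of coincidence. Otherwise I need the binomial tail.

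3. If coincidence is implausible, I will count carbonate spectra C, phosphate spectra k and all salt-rich spectra N within that mode. The model gets C/k. Multiplying the old ratio by f would be only approximate, since carbonates need not divide between modes exactly as the whole class does.

4. I will also supply p = k/N, whose standard error is √[p(1−p)/N]. With so few phosphates, exact binomial intervals are better. For the ratio, I can take the limits on q = k/(C+k) and convert them using (1−q)/q.

5. I will request a second model run with the unrestricted counts as the low-phosphorus case. If phosphorus is ample even then, that verdict does not depend on my correction.

The geochemists should know that this explanation comes from a handful of events, without a direct test. I can probe it by trimming impact-triggered spectra just beyond Na⁺ and classifying them again, and by seeking the 125, 165 and 187 u pattern in ion-triggered spectra outside the catalogue. Equal recognition in both modes would make the restriction unnecessary. If phosphate grains favour impact triggering, I will have overstated their abundance.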